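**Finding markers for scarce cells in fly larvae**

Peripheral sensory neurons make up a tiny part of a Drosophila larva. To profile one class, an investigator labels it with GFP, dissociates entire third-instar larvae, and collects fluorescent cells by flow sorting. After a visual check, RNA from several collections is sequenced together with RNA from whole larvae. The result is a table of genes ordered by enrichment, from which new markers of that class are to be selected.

The table describes every cell type that the sort concentrated. Feeding larvae have differentiated digestive tissue, and gut cells that autofluoresce or weakly express the reporter may satisfy both sorter and observer. Replication preserves this bias.

For very abundant transcripts confined to one tissue, enrichment approaches that tissue's fraction of sorted RNA divided by its fraction of reference RNA. A gut cell type hypothetically contributing 8% and 0.5% would place its enzymes near 16-fold. Background compresses the ratios of modest neuronal transcripts, which may consequently rank much lower.

Begin by annotating the highest entries with a tissue expression atlas. Treat a group from one organ, such as midgut proteases, as suspected co-sorting, and flag genes correlated with it across collections. The risk in flies is inferred from fish larvae, so this inspection is needed to establish whether it applies.

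Next, use the ranks of established, neuron-restricted markers to set the depth of the search. Confirm candidates throughout that interval by in situ hybridization in undissociated animals, because remeasuring sorted RNA cannot reveal its source.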